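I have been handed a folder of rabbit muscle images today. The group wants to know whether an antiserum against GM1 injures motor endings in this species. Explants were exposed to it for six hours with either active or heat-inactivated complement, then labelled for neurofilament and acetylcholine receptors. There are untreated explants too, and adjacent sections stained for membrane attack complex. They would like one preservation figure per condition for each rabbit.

These images arise from antibody binding to neurofilament protein, whether or not that protein still forms a connected branch. Complement injury can break up the cytoskeleton before the pieces disappear. If I measure brightness, I could report a damaged ending as healthy.

I don't know that rabbit tissue behaves this way, since the limited evidence comes from mice. I'll first compare a few complement-coated endings with untreated ones. If the stain simply vanishes, brightness will do.

If pieces persist, I'll fix reference images, have the files coded and pick at least 100 endplates per rabbit and condition from the receptor channel. I'll call each ending continuous, fragmented or absent, tracing doubtful gaps slice by slice. My figure will be 100 × continuous / total, so even a brilliant cluster of puncta counts against preservation.

Untreated explants should come out nearly all continuous, and I want a second blinded reader to agree. I'll also compare the scores with membrane attack complex staining. I can then describe cytoskeletal injury, though I can't say whether it would last.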